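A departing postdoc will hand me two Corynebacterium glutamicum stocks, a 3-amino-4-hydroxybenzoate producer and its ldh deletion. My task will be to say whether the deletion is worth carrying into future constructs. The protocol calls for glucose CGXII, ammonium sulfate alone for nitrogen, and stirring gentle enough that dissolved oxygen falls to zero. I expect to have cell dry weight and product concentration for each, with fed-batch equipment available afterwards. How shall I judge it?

This recipe has no urea, so I should expect the mutant to look bad: roughly half the parent's biomass, though that gap is uncertain. I should also expect a higher titre. Calling the deletion too costly from dry weight would throw away the better producer.

Its poor growth isn't fixed. Urea improves it, for reasons still unknown. In fed-batch with urea, the mutant matches the parent's growth and glucose uptake for about the first three days, then ends about a third ahead in titre and yield.

That rests on one strain in a lysine-producing background, and urea's own effect on production isn't established. I'll therefore run both stocks with and without urea, in replicate, comparing doses and measuring biomass and titre. Stirring, airflow and volume must match, since zero on the oxygen probe doesn't define supply. I'll track acids in batch and fed-batch too.

If urea improves growth without costing titre, both strains get it in fed-batch. If it does nothing, I'll seek another limit and retain a good producer. The deletion stays if it wins on fed-batch titre and yield in the same medium.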